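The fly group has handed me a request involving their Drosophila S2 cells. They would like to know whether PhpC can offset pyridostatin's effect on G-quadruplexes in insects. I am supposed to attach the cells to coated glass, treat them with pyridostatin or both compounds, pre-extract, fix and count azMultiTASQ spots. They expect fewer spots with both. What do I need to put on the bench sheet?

I need to know where the count starts under PhpC. In human HeLa cells, 20 µM for about 5 h raises cytoplasmic spots roughly four- to fivefold with this preparation, despite PhpC being a destabilizer. It lowers signal with BG4 or QUMA-1, but that is no guide to this stain. For fly cells I'll treat the baseline as unknown, so the requested pair of samples can't answer the question.

I'll add untreated and PhpC-only slides. My starting schedule will be 20 µM PhpC for 1 h, followed by 4 h with 2 µM pyridostatin added. Every slide gets identical handling and thresholds, with nuclear and cytoplasmic spots tallied separately.

Matching baselines would let me make the direct comparison they want. With different baselines, I'll set pyridostatin's rise over untreated against the combination's rise over PhpC, as both differences and ratios, since a higher starting count shrinks a ratio anyway.

I also want a DNA damage readout. I'll request cells for eight slides per replicate: four for azMultiTASQ, and four for γH2Av, the fly counterpart of γH2AX, starting with 10 µM pyridostatin.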